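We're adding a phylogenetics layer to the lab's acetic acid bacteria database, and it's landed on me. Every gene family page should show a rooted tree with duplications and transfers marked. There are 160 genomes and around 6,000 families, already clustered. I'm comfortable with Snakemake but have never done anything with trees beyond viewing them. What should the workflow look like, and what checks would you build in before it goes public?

I'd build one rooted species tree, infer a tree for each family, and reconcile them with GeneRax, which roots the gene trees and labels duplications and transfers. Pilot about 50 families, including the largest, to estimate cluster time.

Screen genomes with CheckM2, aiming for over 95% completeness and under 5% contamination, since gaps mimic losses and contaminants mimic transfers. Build the species tree in IQ-TREE from 100 or more concatenated single-copy core proteins, with 1,000 ultrafast bootstraps. Root it with a few outgroup genomes, then prune those. Check it against GTDB, because every page inherits its errors.

For each family, align proteins with MAFFT using --auto, trim lightly with ClipKIT, and build a starting tree in IQ-TREE with LG+G4. Run GeneRax with the UndatedDTL model and SPR search, supplying the alignment and a gene-to-genome mapping. Keep the RecPhyloXML output, which ThirdKind can draw as SVG. Give families with fewer than four sequences an explanatory note, and queue those above about 500 separately. Use short, unique identifiers without punctuation, pin software versions, and run Snakemake with --keep-going.

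Also root every tree by minimal ancestor deviation (MAD), which uses branch lengths, because heavy transfer can push reconciliation roots towards the tips. GeneRax's tree correction may or may not prevent this, so compare both in the pilot. Where they disagree above roughly 0.05 transfers per leaf, I'd reconcile with the MAD root fixed, flagging families with very uneven rates. Across widespread families, the size ratio of the two root clades should resemble the species tree's, provided transfers rarely cross its deepest split.

Before release, automatically check that every tip maps to a genome and every family has a result or a recorded failure. Flag sequences under half the median length, extreme branch lengths and transfers resting on tiny contigs. Ribosomal proteins should show few transfers, and a transfer recurring across many core families suggests a species tree error. Rerun 100 families with different seeds to gauge stability, and have a colleague who knows the organisms inspect 20 pages. Transposases will be messy in these bacteria, so flag them as unreliable.

GeneRax gives one best history, which can look more certain than it is. If you want support values on events, use AleRax with bootstrap tree samples instead, at the cost of more summarising. Either way, label roots and events as inferred, explain that donors are only the closest sampled lineages, and offer the alignments and trees for download.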